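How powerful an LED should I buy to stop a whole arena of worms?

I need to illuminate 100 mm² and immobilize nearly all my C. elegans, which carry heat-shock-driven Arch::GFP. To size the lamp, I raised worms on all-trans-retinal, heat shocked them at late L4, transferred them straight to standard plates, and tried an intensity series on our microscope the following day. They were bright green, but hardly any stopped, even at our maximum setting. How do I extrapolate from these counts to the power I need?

Those counts cannot size a lamp, because your Arch probably had almost no retinal bound. Extrapolating would suggest an enormous power requirement, and extra light cannot drive a pump that lacks its chromophore.

Growing worms on retinal does not leave a lasting reserve. The free pool seems to be insufficient about 6 hours after removal, when induced Arch has barely begun to act. Full activity takes around 12 hours. GFP shines with or without retinal, so picking brighter worms will not help.

Get a usable curve first.

1. If you have worms about 24 hours past induction, feed them bacteria containing 500 µM retinal for at least 3 hours and retest. Most should now stop, which would point to missing cofactor.
2. For the calibration, heat shock fresh late L4 larvae at 37°C for 30 minutes. Let them recover on retinal plates in the dark at 20°C.
3. Prepare a never-fed group and a group on your old schedule alongside them. Expect those two to look alike.
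4. Test at 12–24 hours, since responses fade substantially by the third day. If the arena must be free of retinal, transfer at 24 hours. Loaded protein stays functional for at least another day.
5. Run a 550 nm series, calculating intensity as power at the sample divided by illuminated area. Plan for half stopping around 2–5 mW/mm² and nearly all around 11–16 mW/mm².
6. Multiply the lowest intensity that meets your goal by the arena area. If that is 15 mW/mm², you need 15 × 100 = 1,500 mW at the agar. Divide by your optics' transmitted fraction to get the LED's optical output, and check that the illumination does not overheat the plate.

The evidence for these ranges is thin, and retinal depletion is inferred from behavior, so buy on the strength of your own curve.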